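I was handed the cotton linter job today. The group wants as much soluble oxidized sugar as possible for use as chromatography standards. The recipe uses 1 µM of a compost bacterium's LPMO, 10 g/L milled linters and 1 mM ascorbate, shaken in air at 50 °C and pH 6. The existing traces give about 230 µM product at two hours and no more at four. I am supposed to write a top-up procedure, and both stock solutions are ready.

A hasty procedure would say "add more of both" and could deliver less sugar than adding only enzyme. I would never notice, because any restart would look like success. Four hours of warm shaking sounds fatal for ascorbate, but the LPMO can give out first. Another millimolar dose may then harm the fresh enzyme, probably by making too much hydrogen peroxide.

What do I already know? Two matching time points establish the plateau. At roughly one ascorbate per cut, 230 divided by 1,000 gives 0.23, far from the value near one that would suggest exhaustion. However, side reactions also use ascorbate, and some oxidized ends stay on the fibres. I should check whether this enzyme has a binding module, and I cannot assume that linters release products as readily as microcrystalline cellulose. The ratio only tells me that leftover reductant is possible.

So I will run a batch for four hours and split it while stirring, to share the solids evenly. One tube gets nothing. The essential tube gets just 1 µM fresh copper-loaded enzyme, cleared of excess copper. The other three get 1 mM ascorbate, enzyme plus ascorbate, or another 10 g/L linters plus ascorbate.

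After about 20 hours in the shaker, I will filter them, digest the soluble material with endoglucanase, and quantify oxidized dimers and trimers on the column. Then I will adjust for dilution and take away the control value.

If enzyme revives the reaction and neither enzyme-free addition does, inactivation was the cause. My procedure will then specify enzyme only, unless the tube with both clearly does better.

The evidence behind this is narrow, and the peroxide explanation is an inference, so I will let these tubes decide for cotton. Before a second top-up I will split again, as the reductant cannot last indefinitely.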